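When does extra expression buy less information? In live RNA imaging, fluorescent Cas9 needs a guide RNA to find its target. Making the protein abundantly can leave the target invisible, probably because guide runs short and the spare protein glows in the wrong places.

In hepatitis B imaging, core protein mutants are recognised by their accumulation in nuclei. Supplying plenty of polymerase alongside them tends to restore a normal, cytoplasmic appearance, possibly by capturing core in complexes. Both measurements lose contrast when one ingredient is oversupplied.

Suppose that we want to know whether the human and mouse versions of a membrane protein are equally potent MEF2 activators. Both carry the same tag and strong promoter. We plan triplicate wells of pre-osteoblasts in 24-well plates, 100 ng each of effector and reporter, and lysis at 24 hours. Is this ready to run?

Our oversupplied ingredient, matching Cas9 or polymerase, is the effector, and the contrast at risk is between species. After a day, active variants can look equivalent despite differing about threefold, probably because the response is saturated. We might wrongly declare potency conserved. The limiting step is unknown, so there is no counterpart of the guide to top up. Amend the plan to measure ahead of the plateau:

1. Lyse about 9 hours after adding the transfection mix.
2. Where material permits, titrate effector at 24 hours in doublings from 6 ng, keeping total DNA fixed.
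3. Compare only where both signals exceed the neutral control and can still rise.
4. Verify equal abundance by immunoblot under those conditions.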